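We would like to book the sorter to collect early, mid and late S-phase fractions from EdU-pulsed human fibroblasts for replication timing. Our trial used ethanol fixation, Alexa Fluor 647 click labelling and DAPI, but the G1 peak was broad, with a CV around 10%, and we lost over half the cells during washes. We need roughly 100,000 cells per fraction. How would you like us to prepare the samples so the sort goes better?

Please try formaldehyde fixation with saponin permeabilisation, which usually loses fewer cells than ethanol, and give the DAPI longer to equilibrate. Clumping and uneven staining are the likeliest reasons for your broad peak.

Start with about 5 million subconfluent cells per sample, or 10 million if fewer than 15% are EdU positive. Dissociate thoroughly, fix in 2% methanol-free formaldehyde for 10 to 15 minutes, then permeabilise and click. Use 1% BSA in washes, low-binding tubes and a swinging-bucket rotor at 500 to 800 g for five minutes, leaving a little liquid over the pellet. You will need to reverse the crosslinks during DNA extraction. If your protocol requires ethanol, add it cold and dropwise to 70% while gently vortexing, and use the same wash precautions.

Resuspend every sample at 2 million cells per mL in 2 µg/mL DAPI for at least 30 minutes, and leave the dye in. Filter through 35 to 40 µm mesh just before coming, and bring a DAPI-stained, clicked no-EdU control and BSA-coated collection tubes.

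Please book a short analyser check first. We'll run slowly with doublet exclusion, aiming for a G1 CV of about 6% or less, and check alignment with beads if it stays broad. For the sort itself, allow roughly an hour or two per sample.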